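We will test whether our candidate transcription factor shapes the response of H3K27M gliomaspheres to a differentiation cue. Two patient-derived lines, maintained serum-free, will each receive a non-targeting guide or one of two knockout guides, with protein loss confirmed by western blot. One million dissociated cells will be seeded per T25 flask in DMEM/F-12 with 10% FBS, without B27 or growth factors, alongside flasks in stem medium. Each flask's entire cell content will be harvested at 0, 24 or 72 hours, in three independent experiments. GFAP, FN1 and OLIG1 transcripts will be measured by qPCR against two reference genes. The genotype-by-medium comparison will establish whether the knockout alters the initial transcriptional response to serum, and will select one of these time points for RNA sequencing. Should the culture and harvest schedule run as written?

The main concern on moving gliomaspheres into serum is that some cells attach while others remain floating. If the knockout changed adhesion, collecting only the attached layer would compare different subpopulations. Harvesting each flask's entire cell content removes that sampling bias.

Serum addition also coincides with withdrawal of B27 and growth factors, so the response belongs to the whole medium switch. That switch is a conventional differentiation cue, however, and every genotype receives it, so the comparison remains valid. Dissociation stress and baseline effects of the knockout are covered by the time-zero samples and parallel stem-medium flasks. One million cells per T25 is 40,000 per square centimeter, an ordinary density that gives no particular reason to expect starvation or severe crowding within three days.

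Seventy-two hours could be too short for stable differentiation, and GFAP or FN1 induction would not prove a mature astrocytic fate. The stated question concerns the initial transcriptional response, though, for which 24 and 72 hours are reasonable samples of these genes. Much earlier harvests would favor immediate early genes outside this panel, while later ones would give selective growth or death more time to reshape the population. Three transcripts cannot capture every effect of the factor, but they can reasonably guide the choice between two sequencing times.

Serum can shift housekeeping transcripts, but using two reference genes already offers a check on normalization. Two guides with confirmed protein loss, two patient lines and three independent experiments likewise guard against a result peculiar to one guide, background or culture day.

None of these concerns warrants a change, and confidence is high that the design suits its stated purpose, whether or not the knockout proves to have an effect. The culture and harvest schedule should run as written.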